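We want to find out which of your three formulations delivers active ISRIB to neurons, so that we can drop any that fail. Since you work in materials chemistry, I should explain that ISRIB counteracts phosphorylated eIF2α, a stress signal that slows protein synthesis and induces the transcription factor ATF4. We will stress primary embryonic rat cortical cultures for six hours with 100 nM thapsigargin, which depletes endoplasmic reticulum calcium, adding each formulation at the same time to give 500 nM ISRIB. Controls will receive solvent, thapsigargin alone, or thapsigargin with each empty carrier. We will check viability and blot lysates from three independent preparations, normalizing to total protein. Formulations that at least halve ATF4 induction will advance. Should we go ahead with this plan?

Dropping a formulation on this test assumes that properly delivered ISRIB would halve ATF4 induction. The dose should be ample, since 500 nM is far above the low nanomolar concentrations at which it usually acts, so even partial release within six hours could suffice. A carrier might lower ATF4 by itself or by harming cells, but your empty carriers and viability checks cover that.

The strength of the stress is more troubling. ISRIB does not remove the phosphate from eIF2α. It stabilizes the active form of eIF2B, the translation factor that phosphorylated eIF2α inhibits. Once enough of the phosphorylated protein accumulates, it pushes eIF2B into the inhibited state even with saturating ISRIB. The drug therefore works against moderate stress and can largely fail against strong stress.

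Your fixed thapsigargin dose does not guarantee a moderate signal. It blocks the calcium pump essentially irreversibly, so stores stay depleted and phosphorylation continues throughout the six hours. Cells normally push back by making GADD34, which promotes removal of the phosphate, but that response depends on the pathway ISRIB suppresses. Early success could thus let phosphorylation climb until ATF4 returns. I cannot tell whether 100 nM will cross that limit in your cortical cultures, but it is quite plausible. If it does, excellent delivery and no delivery could give nearly the same blot, and none of your controls would reveal why.

I would hold off on the formulation comparison, because the risk of discarding a working carrier is real. First run a small pilot with 500 nM free ISRIB, added from a DMSO stock, under exactly these conditions. If it does not suppress ATF4 induction by comfortably more than half, reduce the thapsigargin dose until it does while induction remains clearly measurable. Then include free ISRIB in all three preparations, and count a formulation as failing only when that control succeeds beside it.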